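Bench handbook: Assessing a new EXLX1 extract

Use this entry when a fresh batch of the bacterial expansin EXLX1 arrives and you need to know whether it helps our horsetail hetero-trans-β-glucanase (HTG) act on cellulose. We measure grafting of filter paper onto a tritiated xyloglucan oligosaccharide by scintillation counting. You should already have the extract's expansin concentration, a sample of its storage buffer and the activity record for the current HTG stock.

1. **Test pH 4.5, 5.5, 6.0 and 6.8 from the outset, each with and without expansin, at least in triplicate.** This step matters most. Enhancement can be undetectable at HTG's optimum of 5.5, so testing only there could condemn a good batch. Look for the largest response around 4.5 and a moderate one at 6–6.8.
2. Measure pH in scaled-up mock reactions, because protein storage buffers move it.
3. Include untreated and 6 M NaOH-pretreated paper, since HTG is far more active on the latter.
4. Wet 20 mg paper with 20 µL containing 0.4 µg expansin. Give controls matched buffer so that buffer effects cancel.
5. Start with 10 µL containing HTG, 1 kBq acceptor, 0.45 M sodium succinate and 0.1% bovine serum albumin (BSA).
6. Incubate at 22°C. Choose the enzyme dose and duration from a pilot running to 24 hours. Incorporation must be linear at every pH, because plateaus conceal rate differences.
7. Stop with formic acid. Strip noncovalently bound label in 6 M NaOH for 12 hours at 20°C, then one hour at 100°C. Hot alkali is severely corrosive, so use resistant vessels and face protection. Rinse overnight under running water, dry and count.
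8. Subtract inactivated-enzyme blanks. Record the ratio and difference between expansin and control rates at each pH, as small denominators exaggerate ratios.
9. Confirm specificity at a pH that responds. Stimulation should grow through 0, 0.4 and 0.8 µg expansin, with no product from expansin alone. Persistence in 16.7 mg/mL BSA argues against mere blocking of enzyme adsorption. Loss of stimulation when soluble xyloglucan or mixed-linkage glucan replaces paper points to cellulose accessibility.
10. Repeat the full pH series for every new preparation. The evidence favouring 4.5 is slight and involves unpurified proteins, and it establishes neither a standard fold increase nor synergy in living walls.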